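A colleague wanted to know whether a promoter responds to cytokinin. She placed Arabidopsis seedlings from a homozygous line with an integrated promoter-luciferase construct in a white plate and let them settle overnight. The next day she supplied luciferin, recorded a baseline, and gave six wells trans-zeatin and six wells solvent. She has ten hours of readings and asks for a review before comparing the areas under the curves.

Go ahead and compare the treated and mock areas as planned. Nothing in this account calls for a different schedule.

An overnight wait causes trouble when suspension-derived protoplasts have just been transfected with a reporter plasmid. The plasmid is expressed without hormone, and the luciferase that builds up probably hides much of the later induction. Those cells should get luciferin about 6 hours after transfection and hormone an hour later. Her seedlings, however, are a stable transgenic line. There was no transfection from which to count the hours, and that timing advice does not apply.

She should confirm that the two groups had similar baselines, then integrate each well's curve over the same period after treatment. The mean treated area divided by the mean mock area gives fold induction. The mean treated area minus the mean mock area gives hormone-specific activity. She should report both, along with the variation among wells. If the groups separate clearly relative to that variation, she can conclude that the reporter responds to cytokinin in this line.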